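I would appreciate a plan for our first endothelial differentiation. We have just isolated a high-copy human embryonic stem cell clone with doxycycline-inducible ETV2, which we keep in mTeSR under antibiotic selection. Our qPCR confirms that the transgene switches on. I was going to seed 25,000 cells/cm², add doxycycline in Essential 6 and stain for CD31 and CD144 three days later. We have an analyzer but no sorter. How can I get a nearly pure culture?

The fraction of cells that become CD31+CD144+ under ETV2 depends heavily on the base medium. Removing pluripotency factors is not enough. Insulin lowers purity, which makes Essential 6 suspect, along with Advanced DMEM/F12, ITS, N-2 and standard B-27. Your most important change is to induce in plain DMEM/F12. Cell numbers fall in that medium, so you should also seed much more densely.

1. On day −1, plate single cells on Matrigel in mTeSR with ROCK inhibitor. Since the clone is new, try 100,000, 200,000 and 300,000 cells/cm², aiming for near confluence overnight.
2. On day 0, switch to plain DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days. Do not add supplements when you see cells being lost.
3. On day 3, measure double-positive cells and yield per input cell at each density. Aim for about 95% purity or better and uniform cobblestone morphology. Colony-like aggregates indicate incomplete conversion, in which case you should review medium and density before investigating silencing.
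4. Replate that day on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine from here on. Serum-containing EGM2 tends to give fewer cells and slightly lower purity.
5. On day 5, count and stain again. Expect a nearly pure culture with around four endothelial cells per stem cell seeded, rising to roughly twenty by day 15 as growth slows.
6. Verify function by acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

This advice rests on very few high-copy clonal lines, and experience elsewhere is mixed. Include Essential 6 wells at matching densities in your first run, and let your own purity and yield decide.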